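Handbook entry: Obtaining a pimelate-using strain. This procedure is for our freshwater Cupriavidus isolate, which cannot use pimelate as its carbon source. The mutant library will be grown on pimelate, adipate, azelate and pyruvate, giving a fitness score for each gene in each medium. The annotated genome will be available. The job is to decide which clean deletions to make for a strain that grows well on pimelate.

1. Delete the top hit and measure growth against wild type, because poor growers can score hugely in a stalled pool.
2. If growth is poor, choose a second regulator scoring positively on pimelate, however weakly. Strong enrichment on another diacid but not pyruvate, plus catabolic neighbors, is a workable guide.
3. Add its deletion even if it fails alone. One Ralstonia repressor pair needs both deletions for robust glutarate growth, although pimelate requires its own check.
4. Compare the double with both singles and wild type, and keep the simplest strain that grows well enough.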